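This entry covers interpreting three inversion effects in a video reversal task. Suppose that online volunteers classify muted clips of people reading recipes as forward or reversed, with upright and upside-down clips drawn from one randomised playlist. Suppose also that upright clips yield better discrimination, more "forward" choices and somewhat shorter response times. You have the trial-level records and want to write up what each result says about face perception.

Report the discrimination advantage, and run a blocked control before attributing the other two results to face perception. Upright faces are discriminated better under either arrangement, whereas the bias and speed differences found with mixed playlists are not evident with separate blocks. It is not established that mixing is responsible, as opposed to practice or the volunteers sampled, so compare the arrangements on equal terms.

1. Recruit from the same pool, keeping the clips, trial numbers and exclusion rules.
2. Give each orientation its own block, and reverse the block order for half the volunteers.
3. Mix forward and reversed clips equally in each block, and take choices once the clip finishes.
4. For each volunteer and orientation, calculate c = −[z(H) + z(F)]/2. Here H and F are the "forward" rates for forward and reversed clips, and z is the inverse cumulative normal. Check each c against zero, since negative values indicate a lean toward "forward".
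5. Test the design-by-orientation interaction for c and log response time.

If a gap reliably narrows, write it up as design-dependent. If it remains, state that mixing alone does not explain it.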